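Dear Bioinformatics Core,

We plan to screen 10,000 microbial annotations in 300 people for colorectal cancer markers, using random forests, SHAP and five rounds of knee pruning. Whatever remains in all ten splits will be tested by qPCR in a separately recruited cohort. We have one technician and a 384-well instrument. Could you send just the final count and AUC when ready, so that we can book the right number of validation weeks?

Dear colleagues,

Overfitting is the customary concern, but your separate cohort provides the proper test for it.

Your booking, however, rests on a count of unanimous selections. Such counts reflect the steadiness of a ranking as much as the amount of signal, because any candidate that slips once is excluded. If SHAP orders your correlated annotations differently between splits, you could book too little time, or cancel validation, with good candidates still untested.

Changing the importance metric can make the difference between an empty list and a workable one while AUC barely moves. Averaged Gini can be more reproducible than SHAP, though not every group finds this, so please check both on your cohort before booking.

We suggest 20 forests per split, each with a fresh seed and validation subset, cutting their mean normalized Gini at the knee. We'll send selection frequencies for both metrics on matching splits, for every round. Begin with the best median AUC. If that list is very short, review earlier rounds before fixing the schedule, since readily separated classes keep scoring well as informative annotations are removed.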